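A scientist sequencing a poultry virus would naturally assume that the control strain shows how much data to expect. Yet with simple cleanup, field samples can yield a tenth as many viral reads or fewer, possibly because the culture-adapted control grows more abundantly.

Microscopists meet a similar surprise. Software schooled on eye and chick-membrane pictures can count one fat skin vessel as many connected thin ones, perhaps because its width is unfamiliar. In both fields, the reference case leaves its imprint on the answer.

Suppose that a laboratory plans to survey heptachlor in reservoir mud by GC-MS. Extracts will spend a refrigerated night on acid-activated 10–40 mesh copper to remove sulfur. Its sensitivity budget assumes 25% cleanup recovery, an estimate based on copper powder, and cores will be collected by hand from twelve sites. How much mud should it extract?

The calculation contains a number from a different grade of reagent, and such numbers bias predictions towards their birthplace. Like the control strain and the training pictures, powder is a poor stand-in. The laboratory would probably underestimate recovery and process about three times the mud it needs.

Powder's heavy losses do not carry over to coarse, thoroughly rinsed granules, which return over 80% of heptachlor from solvent, probably because they present less surface. The laboratory should rinse its activated copper three times each with water, methanol and dichloromethane, and budget provisionally on 80%. Triplicate mud extracts, spiked near the reporting limit, should then fix the final sample mass.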